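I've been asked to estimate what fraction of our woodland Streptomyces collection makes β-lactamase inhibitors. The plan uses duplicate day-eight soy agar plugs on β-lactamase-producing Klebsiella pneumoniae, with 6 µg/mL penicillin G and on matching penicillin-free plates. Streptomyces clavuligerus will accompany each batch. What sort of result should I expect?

Most people would worry about ordinary antibiotics posing as hits, but the penicillin-free plates will expose those. I'm less comfortable with counting a varied population against a single bar suited to its ablest members. Partial effects that fall short of such a bar get counted as zero.

In worms, a mutation that partly rescues a heat-sensitive lethal defect can look inactive at the screening temperature yet work at a slightly cooler one. Presumably the improvement is too small to carry embryos through the harsher test.

My lawn also reports only life or death. Partial enzyme inhibition probably leaves it enough protection against so little penicillin. I therefore expect handsome control zones and a fraction that may be too low, by an unknown amount.

Weak activity can be invisible at 6 µg/mL and plain at 60, and S. clavuligerus is too strong to reveal that. I'll run 0, 6 and 60 together, making the extra plates with 100 µL of 60 mg/mL stock per 100 mL of agar. After checking that their lawns are confluent, I'll report the fraction at each dose, reserving "not detected" for isolates blank on all three.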